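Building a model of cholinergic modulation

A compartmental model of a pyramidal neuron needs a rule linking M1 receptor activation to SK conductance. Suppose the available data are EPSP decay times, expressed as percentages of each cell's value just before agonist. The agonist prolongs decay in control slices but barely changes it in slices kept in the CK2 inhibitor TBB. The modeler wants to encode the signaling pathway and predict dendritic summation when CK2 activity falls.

Establish the CK2 link before encoding it. TBB can lengthen EPSPs independently of SK channels, masking an agonist that still suppresses SK conductance, and percentages erase that altered starting point. Fit the model to voltage-clamp tail currents instead, recorded at baseline, in agonist and in 100 nM apamin. Scale SK conductance by F = (I_agonist − I_apamin)/(I_baseline − I_apamin). Make CK2 a required step only if its inhibitors bring F close to 1 while vehicle does not. Because reports conflict, check locally whether TBB alone slows decay, including after apamin.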